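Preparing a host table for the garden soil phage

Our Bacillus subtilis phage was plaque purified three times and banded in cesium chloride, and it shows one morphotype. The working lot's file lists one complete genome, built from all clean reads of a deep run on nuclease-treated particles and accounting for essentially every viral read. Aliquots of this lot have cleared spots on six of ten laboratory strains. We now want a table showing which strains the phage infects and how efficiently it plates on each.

Use ordinary dilution plating and assign the results to the phage. When an isolate is backed only by picking, banding and microscopy, it may still hold distinct phages that look alike, and its hosts must be credited to the stock. This lot's file already settles that question: one genome explains its viral reads, so it is one phage within the detection limit. Mixture tests are unnecessary.

1. Take an aliquot of the working lot and record its number. This ties the host table to the material whose genome is on file.
2. Grow all ten strains to a similar growth phase, with the isolation host as the reference. The condition of the cells affects plaque formation.
3. Prepare tenfold serial dilutions in phage buffer, changing tips at each transfer. Carryover would inflate the counts.
4. Plate the dilutions on each strain in soft agar overlays, and include a buffer-only lawn. That control reveals poor growth or clearing unrelated to the added phage.
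5. Incubate the plates under the same conditions and look for discrete plaques. A concentrated spot can clear a lawn without phage multiplication, whereas individual plaques at dilution show productive infection.
6. Count plates with well-separated plaques. Calculate the titer in plaque-forming units per mL as plaques / (mL plated × dilution), writing the dilution as a fraction. This puts all plates on one scale.
7. Divide the titer on each strain by the titer on the isolation host. This ratio is the efficiency of plating. Repeat with independent cultures to see how much it varies.
8. Where a strain clears but gives no plaques, test for a rise in titer over the inoculum in liquid culture. Some productive infections plaque poorly.
9. List strains with plaques or a rising titer as hosts of this phage. Record clearing alone separately, because it does not establish multiplication.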